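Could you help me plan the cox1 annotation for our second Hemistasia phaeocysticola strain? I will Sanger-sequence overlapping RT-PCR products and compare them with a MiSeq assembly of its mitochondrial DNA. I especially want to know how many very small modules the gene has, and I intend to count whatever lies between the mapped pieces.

Test each leftover against both neighbours' genomic flanks before counting it. Some apparent mini-modules in this gene fit there, probably being edited module ends that ordinary aligners reject.

Working in transcript orientation, prolong both alignments, letting genomic A match cDNA G and genomic C match cDNA T. Leave room for up to about 50 Ts appended to the upstream module. Repeat with many shuffled flanks, and merge only where the real one is clearly better. Keep the rest unassigned, and search all contigs and DNA reads for them with equal tolerance.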